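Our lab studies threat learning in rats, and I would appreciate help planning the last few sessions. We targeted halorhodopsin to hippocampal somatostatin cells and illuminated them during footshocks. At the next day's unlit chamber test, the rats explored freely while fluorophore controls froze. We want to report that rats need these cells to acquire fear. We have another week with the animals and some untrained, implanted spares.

Spend that week finding out whether inhibition brings the fear back. Silencing these interneurons probably changes which principal cells join the memory, so the chamber alone may fail to retrieve something the rats did learn.

Give every rat shock-free sessions in the original chamber and a clearly unfamiliar one, with half starting in each. Both matter, because somatostatin silencing can evoke freezing somewhere new, while some manipulations seem to need the original surroundings. Keep the laser off for two minutes, on for three, and off for two, using the conditioning fibers, wavelength, and power.

Subtract baseline percent freezing from illuminated percent freezing and compare that change with your equally shocked and illuminated controls. Shock the spare opsin rats without light and test them likewise. They should show no increase.

If freezing rises and falls with illumination only after pairing, report a stored fear association with poor natural retrieval. If nothing returns despite verified inhibition, impaired formation or consolidation remains plausible but unproven. The mouse evidence is mixed, so you need to check this directly in rats.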